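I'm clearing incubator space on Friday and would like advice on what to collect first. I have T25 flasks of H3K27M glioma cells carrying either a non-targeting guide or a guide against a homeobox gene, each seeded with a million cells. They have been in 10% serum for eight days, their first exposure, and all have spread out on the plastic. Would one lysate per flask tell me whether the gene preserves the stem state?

Please keep those flasks. Both genotypes flatten early, and attached controls can switch the gene off, so Friday's lysates could look misleadingly alike.

Expect two to three weeks of heavy death. Continue feeding with serum medium, give back the floating cells, and avoid passaging. Once they reach four to five weeks, count floating spheres in ten random fields per flask. Controls may have regrown them while knockouts have not, although the comparison only works if your line rebounds. When you eventually harvest, around week 10, lyse spheres apart from adherent cells.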